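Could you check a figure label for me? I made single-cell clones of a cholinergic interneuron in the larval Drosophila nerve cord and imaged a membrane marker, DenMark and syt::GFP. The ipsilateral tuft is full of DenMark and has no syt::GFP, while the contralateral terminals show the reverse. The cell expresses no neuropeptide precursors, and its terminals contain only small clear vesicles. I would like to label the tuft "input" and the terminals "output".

Go ahead with those labels. A missing syt::GFP signal can mislead in peptidergic neurons, where the reporter may mostly follow dense-core vesicles and overlook clear-vesicle synapses on other branches. Your cell makes no peptide and its terminals hold only clear vesicles, so the puncta already represent the pool you care about. Their absence from the tuft can be read in the ordinary way. Outline both compartments with the membrane channel, show DenMark and syt::GFP side by side, and state in the legend that polarity was assigned from these markers.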